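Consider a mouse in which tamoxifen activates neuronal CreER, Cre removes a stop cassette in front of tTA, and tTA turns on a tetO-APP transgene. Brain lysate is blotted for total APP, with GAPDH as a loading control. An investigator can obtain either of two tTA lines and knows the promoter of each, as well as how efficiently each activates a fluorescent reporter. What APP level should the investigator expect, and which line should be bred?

The blot sums endogenous protein, E, and transgenic protein, T. Dividing a sample's APP/GAPDH ratio by the nontransgenic mean ratio therefore gives F = 1 + T/E.

Producing T requires excision, then sufficient tTA, then an active responder in the same cells. As a rough model, T is proportional to the product of the success rates of these steps. Any zero makes F equal 1, however strong the promoter.

Scaling T by relative reporter efficiency assumes that every other factor carries over between crosses. Changing the driver or responder removes that guarantee. The best predictor is consequently the closest complete cross, and zero remains possible in any untested one.

For neuronal CreER with tetO-APP, this means starting with ROSA-LNL-tTA and expecting F around 2 to 3. For ztTA, expect about 1, despite its stronger CAG promoter. This ranking is thinly supported and unexplained, and may change with constitutive Cre or other responders.

Finally, noise can hide a small T within F, so presence needs its own test. Before expanding, probe about four induced triples with human-specific 6E10, beside positive, nontransgenic and uninduced controls. Then measure F with Y188.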